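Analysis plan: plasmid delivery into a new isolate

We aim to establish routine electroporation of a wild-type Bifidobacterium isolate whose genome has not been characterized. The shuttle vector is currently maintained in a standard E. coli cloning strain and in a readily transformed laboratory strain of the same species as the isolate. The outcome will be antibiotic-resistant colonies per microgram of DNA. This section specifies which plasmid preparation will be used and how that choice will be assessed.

The default will be plasmid purified from dam⁻ dcm⁻ E. coli. We will not assume that passage through the laboratory relative gives partial protection. Restriction–modification systems vary within species, and mismatched methylation can yield fewer transformants than no methylation. The cloning strain also adds its own marks.

Because the frequency of this penalty is uncertain, we will electroporate one batch of the isolate with equal amounts from each source, in triplicate, alongside a no-DNA control. Efficiency will be colonies ÷ (micrograms × fraction plated). Another source will be adopted only if it outperforms unmethylated DNA.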